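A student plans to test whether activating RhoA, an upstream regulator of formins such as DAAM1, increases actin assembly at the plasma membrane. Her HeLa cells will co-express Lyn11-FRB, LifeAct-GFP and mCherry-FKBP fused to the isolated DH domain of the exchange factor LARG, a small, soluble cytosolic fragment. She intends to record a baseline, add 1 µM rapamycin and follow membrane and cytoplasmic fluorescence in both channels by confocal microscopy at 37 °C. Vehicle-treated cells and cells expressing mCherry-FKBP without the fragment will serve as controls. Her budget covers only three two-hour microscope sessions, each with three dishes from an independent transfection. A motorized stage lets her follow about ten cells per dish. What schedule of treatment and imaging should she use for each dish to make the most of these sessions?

Three dishes in two hours allows forty minutes each, including mounting and finding cells. Rapamycin binding is effectively irreversible over that time, so each dish offers just one onset. How quickly should we expect it to unfold?

A tempting schedule is to visit ten cells once a minute, which would suit a protein that must slowly leave the nucleus or detach from another structure. This fragment is already free in the cytosol and can diffuse to the membrane within seconds. At 1 µM rapamycin and 37 °C, recruitment will probably be largely complete within tens of seconds. The DH domain needs no further activation, so RhoA should respond promptly, with actin following over the next few minutes. Slow sampling, or pausing to add the drug, could miss the rise and any early peak.

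Should she therefore watch one cell every second? That would resolve recruitment nicely, but leave her with only three experimental cells. Her question concerns actin, and mCherry mainly needs to confirm that the fragment arrived. Sampling several nearby fields every ten to fifteen seconds is a reasonable compromise.

Two other effects could mislead her. Bleaching and rapamycin's inhibition of mTOR could alter the signal, but identically imaged controls cover these, provided the cells lacking the fragment also receive rapamycin. RhoA also drives contraction, which can brighten the cell edge by compacting existing actin. Early frames, before obvious shape changes, should therefore give the most convincing rise in the ratio of membrane to cytoplasmic LifeAct.

Each session should contain one experimental dish and one of each control, with their order rotated between sessions. She should allow twelve minutes to mount, equilibrate and find about ten cells in three or four fields, then record three minutes of baseline at ten to fifteen second intervals. She should add prewarmed rapamycin or vehicle while acquisition continues, hold that rate for five minutes, and then image once a minute for fifteen more. This leaves five minutes for changeover and is very likely to capture the main response. Her one precaution is to time the stage loop during setup and drop a field if it exceeds fifteen seconds.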